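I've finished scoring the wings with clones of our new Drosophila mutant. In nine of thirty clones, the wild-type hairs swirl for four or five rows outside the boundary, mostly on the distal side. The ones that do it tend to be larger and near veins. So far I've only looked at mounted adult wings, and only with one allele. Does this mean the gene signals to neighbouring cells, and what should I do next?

It may well affect neighbouring cells, but this doesn't yet show that the gene acts in signalling. Distal swirling resembles the domineering non-autonomy of frizzled clones, and a weak effect might only show around large clones. However, large clones near veins could also distort the wing mechanically, or the chromosome could carry a second mutation.

Start with the slides you have. Wild-type hairs point towards frizzled clones on their distal side, and away from Van Gogh clones on their proximal side, so consistent turning towards your clones would suggest reduced Frizzled activity inside them. For all thirty, record area, distance to a vein and any crease or vein defect. Swirling beside large clones in flat intervein tissue favours a polarity signal, whereas swirling only beside abnormal veins favours distortion. Check the opposite wing surface for clones too, and make sure your marker identifies individual mutant hairs, since yellow is unreliable for this.

Next, make clones of an independent allele alongside your current allele and the parental FRT chromosome. With hs-FLP, an hour at 37°C at 48 to 72 hours after egg laying is a reasonable start. Score thirty to fifty clones per genotype blind, comparing similar sizes and positions. If there is no second allele, rescue with a transgene, which is also the strongest test for a second mutation. RNAi in the patched stripe is a quick alternative, though a negative result says little.

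From the same crosses, collect white prepupae and age them at 25°C. Stain for Flamingo at about 28 to 30 hours and with phalloidin at 32 to 34 hours, using a fluorescent clone marker. Reoriented Flamingo and prehairs in wild-type neighbours would show that polarity itself has changed, while normal pupal polarity would point to later distortion.

If the effect holds up, make clones in a frizzled mutant background to ask whether they can still reorient their neighbours without the core pathway.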